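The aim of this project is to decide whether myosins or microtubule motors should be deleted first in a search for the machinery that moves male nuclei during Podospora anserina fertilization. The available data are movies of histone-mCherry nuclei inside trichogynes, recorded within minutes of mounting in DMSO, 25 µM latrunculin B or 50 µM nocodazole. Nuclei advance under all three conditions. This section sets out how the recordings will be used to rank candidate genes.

Ranking should wait until nocodazole has been titrated up to 350 µM in trichogynes expressing tubulin-GFP. The existing movies use a yeast dose and lack a microtubule readout, so they cannot exclude microtubule motors. Podospora bundles can persist at 175 µM and could still support migration, whereas about 350 µM removes nearly all of them at once. Because support for these figures is limited and other laboratories' results are mixed, we will verify them in our strain.

We will dilute a 33 mM DMSO stock freshly into a roughly twofold series from 30 to 350 µM, inspecting for crystals. The highest dose requires 10.5 µL per mL of final medium and a 1.1% DMSO control. The working dose will be the lowest that clears bundles within our mounting delay.

We will then repeat the crosses with both markers, scoring the fraction migrating, leading-edge speed and maximum nuclear length across entire movies. Arrest that reverses on washout will put microtubule motors first. Continued migration will count against them only in cells lacking bundles. Myosins will be judged separately, after confirming actin loss in latrunculin.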